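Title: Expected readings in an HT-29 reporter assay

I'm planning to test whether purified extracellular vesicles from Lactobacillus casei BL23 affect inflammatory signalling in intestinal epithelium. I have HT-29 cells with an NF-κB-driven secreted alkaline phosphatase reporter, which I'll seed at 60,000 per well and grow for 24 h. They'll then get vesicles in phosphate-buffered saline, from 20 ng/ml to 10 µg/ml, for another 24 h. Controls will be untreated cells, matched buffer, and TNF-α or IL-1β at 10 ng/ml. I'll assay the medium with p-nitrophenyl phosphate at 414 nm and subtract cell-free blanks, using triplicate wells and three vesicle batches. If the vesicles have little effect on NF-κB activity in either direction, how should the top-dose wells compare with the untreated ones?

The reading reflects accumulated reporter, so it depends on the number of healthy secreting cells as well as on NF-κB activity. Toxicity could therefore lower it. In roughly 100 to 200 µl, the top dose supplies 1 to 2 µg of vesicle material to about 100,000 cells, which contain roughly 10 to 20 µg of protein. This is an ordinary vesicle exposure, HT-29 cells are robust, and washed vesicles from this food-associated organism should carry little culture acid and no lipopolysaccharide of their own. A convincing false decrease would require losing perhaps a fifth or more of secretory capacity early in the incubation, which is unlikely. A viability measurement would mainly be useful if a decrease appeared.

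The additions could also affect the enzyme assay. Phosphate inhibits alkaline phosphatase, but even 10% buffer by volume contributes only about 1 mM to medium already containing roughly 1 to 5 mM, before dilution into substrate. The matched buffer wells would reveal any effect. Vesicle-borne phosphatase should contribute little at this dose and alkaline pH, and including vesicles in a cell-free blank would account for it.

Substrate exhaustion is not a concern for basal wells. An absorbance of 1 corresponds to roughly 0.1 mM product, against the usual several millimolar substrate, so the cytokine wells would reach the reader's limit first.

The top-dose wells should therefore read about the same as untreated and matched buffer wells, with a low basal signal after blank subtraction and a ratio near 1, while TNF-α or IL-1β should give clearly higher readings.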